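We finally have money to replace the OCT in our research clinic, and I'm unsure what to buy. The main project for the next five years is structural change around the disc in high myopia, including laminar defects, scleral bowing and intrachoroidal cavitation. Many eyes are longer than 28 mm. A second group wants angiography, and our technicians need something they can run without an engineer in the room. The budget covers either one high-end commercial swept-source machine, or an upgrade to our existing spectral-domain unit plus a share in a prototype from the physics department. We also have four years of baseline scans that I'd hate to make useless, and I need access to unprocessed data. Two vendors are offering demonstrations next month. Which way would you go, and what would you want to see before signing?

I'd buy the commercial swept-source machine. Its longer wavelength and slower sensitivity loss with depth suit the sclera, cavitations and steeply curved eyes, and it gives you angiography that technicians can run. The upgrade and prototype win only if you need something like polarisation contrast and have an engineer funded for five years.

At the demonstrations, have your technicians scan the same five or six difficult volunteers, including eyes over 30 mm, deep staphylomas and known laminar defects. Look for roughly 6 mm of depth range, enough focus adjustment, no mirror artefact, and a visible posterior sclera. Repeat scans to check registration, and inspect the angiography segmentation, which often fails in these eyes.

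Ask whether each machine has polarisation-diversity detection, which swept-source doesn't guarantee. Without it, scleral birefringence can occasionally create a dark band at the laminar edge that mimics disinsertion. Summing two orthogonal channels' intensities removes this, so favour it if the machines are otherwise close. Failing that, count marginal gaps separately as suspected defects, including in your baseline scans.

Before signing, open an exported volume in your own software. Vendors often call processed images raw, so specify whether you need spectra, complex data or linear intensities. Put that in the contract, along with scale information, batch export, five years of service and control over software updates. Ask how axial length correction works, since uncorrected magnification biases lateral measurements.

Keep the old unit running, because measurements won't be interchangeable. Scan 30 to 50 eyes across your axial length range on both machines on the same day to estimate bias and agreement. If agreement is poor, finish existing participants' main outcomes on the old machine.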